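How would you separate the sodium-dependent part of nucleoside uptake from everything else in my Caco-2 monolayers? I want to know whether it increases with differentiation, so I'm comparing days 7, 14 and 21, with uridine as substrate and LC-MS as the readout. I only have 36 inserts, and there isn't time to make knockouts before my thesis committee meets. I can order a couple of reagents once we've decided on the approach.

I'd measure uptake with and without sodium and take the difference. Order NMDG and stable isotope labelled uridine, which avoids the endogenous pool.

1. Use 12 inserts per age: three independent seedings, two buffers and duplicates.
2. Replace NaCl with equimolar NMDG chloride, swap other sodium salts for potassium, and adjust to pH 7.4 without NaOH.
3. Check TEER, then rinse and preincubate both sides for 10 minutes in the matching buffer. If available, add 10 µM dipyridamole to both buffers to reduce equilibrative transport.
4. Dose apically with 10 µM uridine for about 2 minutes at 37 °C, having checked linearity on plastic-grown cells.
5. Wash three times in ice-cold sodium-free buffer and extract.

Normalise to each insert's residual protein, so extra cells don't masquerade as differentiation.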